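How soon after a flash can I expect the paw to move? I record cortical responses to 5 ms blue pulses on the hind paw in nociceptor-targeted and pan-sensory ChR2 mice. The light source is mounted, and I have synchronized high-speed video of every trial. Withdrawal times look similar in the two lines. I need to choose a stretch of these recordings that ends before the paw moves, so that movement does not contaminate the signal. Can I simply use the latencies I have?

Most people would start by measuring the time from flash onset to first movement, and that is correct here. Similar pulse latencies deserve suspicion when they are used to claim that two sensory populations have equivalent effects. A sudden onset synchronizes afferents, and gradually rising light may reveal differences in speed or consistency. Your window, however, applies to the very trials you filmed. Behavior under another waveform has no bearing on when those paws moved.

First, verify that the camera and the electrical recording agree on light onset. Note the frame interval, because it limits your precision.

Second, define movement as the first visible displacement of the paw, and apply that rule to every trial. Waiting for a full lift would put the boundary too late. Exclude trials in which the mouse was already moving or the light missed.

Third, calculate latency as the number of frames from light onset to movement, divided by the frame rate. Label trials without withdrawal as nonresponses, and report how often they occur.

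Fourth, draw a histogram for each line. If there are fast and slow clusters, separate them at the trough. This is often around 75 ms, but use your own data to place it. Report each cluster's proportion and latency for each mouse, since an overall mean can fall between the clusters and well after many movements have begun.

Fifth, end the window before the earliest genuine fast response in either line. Subtract a margin for the frame interval, synchronization error, and any filtering that spreads artifacts backward in time. Use this same window for both lines.

Finally, check that latencies do not shorten across the session, and inspect the traces near the boundary, because muscle activity precedes visible motion. Shorten the window if necessary, and then go ahead with your cortical analysis.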